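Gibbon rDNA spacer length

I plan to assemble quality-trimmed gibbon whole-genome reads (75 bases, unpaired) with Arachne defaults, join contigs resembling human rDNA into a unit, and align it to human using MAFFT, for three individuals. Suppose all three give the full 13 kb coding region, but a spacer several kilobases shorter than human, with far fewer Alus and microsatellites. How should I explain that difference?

The obvious reading is that gibbons have a more compact spacer, having gained fewer Alus and microsatellite expansions than humans or lost some. A complete coding region and agreement among three individuals seem to support that.

However, the missing sequences are exactly those this method recovers worst. An Alu is about 300 bases long and has roughly a million relatives in the genome, so unpaired 75-base reads often cannot bridge it or be assigned to the right copy. Microsatellites longer than a read cannot be sized, and tandem blocks collapse. The assembler will tend to break contigs at these places, and joining the surviving pieces produces a short, repeat-poor spacer. Selecting contigs by resemblance to human also discards divergent or gibbon-specific sequence.

The coding region offers little reassurance because it is conserved and lacks Alus. Nor does replication help, since all three assemblies share the same bias. You would expect this result even if the true spacer were as long as the human one.

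You should therefore report the difference as a probable assembly artefact, mark the joins as gaps of unknown size, and treat the length as a likely underestimate. Check for partial repeats at contig ends and excess read depth over collapsed blocks, then measure the unit with long reads or a Southern blot using an enzyme that cuts once per unit. Only a shortfall confirmed that way would need an evolutionary explanation.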